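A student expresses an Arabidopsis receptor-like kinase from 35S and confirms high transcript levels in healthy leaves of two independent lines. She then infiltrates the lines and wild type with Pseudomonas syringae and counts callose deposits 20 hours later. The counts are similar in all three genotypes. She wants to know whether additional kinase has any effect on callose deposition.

She should verify overexpression in the infiltrated leaves at 20 hours, against infected wild type.

**1. Why is her earlier measurement insufficient?**

Healthy leaves can overstate or understate what is present during infection, when 35S output may weaken, persist or strengthen. Induction of the native kinase gene could also wipe out the transcript difference. Laboratories report conflicting outcomes for reasons still unknown, so she must check her construct directly.

**2. What should she measure?**

She should collect untreated, mock and infected leaves of every genotype, splitting the 20-hour tissue between callose and expression assays. She needs total kinase transcript and protein, native plus transgenic, normalised to references shown to be unaffected by infection. Overexpression equals infected transgenic divided by infected wild type. Retention equals infected transgenic divided by mock transgenic.

**3. When do the similar counts answer her question?**

They are informative if both lines still contain excess kinase protein, and only for that tissue and time. If the protein overexpression ratio is near one, she cannot rule out an effect of additional kinase.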